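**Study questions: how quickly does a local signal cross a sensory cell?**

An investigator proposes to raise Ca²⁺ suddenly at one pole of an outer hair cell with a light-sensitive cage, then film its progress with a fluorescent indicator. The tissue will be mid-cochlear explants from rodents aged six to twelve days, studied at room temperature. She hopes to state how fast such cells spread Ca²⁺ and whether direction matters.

**1. Why would delivering the reagents through a whole-cell pipette fall short of her aim?**

The result would depend on the delivery. In this preparation, cells filled with NP-EGTA and Fluo-4 from a basal pipette containing Cs⁺-based solution spread the signal from apex to base roughly three times more slowly than intact cells loaded with AM esters. Their responses are also much smaller. In addition, spread in patched cells is quicker toward the apex than away from it, with little difference in intact cells, although this directional contrast is based on few cells. She could not safely present a patched speed as characteristic of outer hair cells.

**2. How should she make the measurement?**

She should keep the cells intact. Starting from 4 mM DMSO stocks, she freshly dilutes NP-EGTA AM and Fluo-4 AM to 20 µM in DMEM with 250 µM sulfinpyrazone. The explants spend 40 min in this at 37°C, receive three L-15 rinses, and go directly to the microscope at 22–24°C. She excludes any cell that is swollen or blebbing.

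She images with 470/40 nm excitation and 525/50 nm emission, using a confocal if background demands it. She aims a 355 nm spot, about 5 µm in diameter, at the apex or base for 5–150 ms. Finally, she calculates (F − F₀)/F₀ per pixel, plots it against axial position and time, and obtains speed from the advance of the rising edge.

**3. Suppose the intact cells give large responses with flat tops. What should she do and report?**

The dye is probably saturated, which could make spread look faster and more symmetrical than it is. She should stay with intact cells and lower the flash strength until the responses are clearly smaller. She then reports the intact-cell speed for each direction, plotted against response amplitude if the weaker flashes change it.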